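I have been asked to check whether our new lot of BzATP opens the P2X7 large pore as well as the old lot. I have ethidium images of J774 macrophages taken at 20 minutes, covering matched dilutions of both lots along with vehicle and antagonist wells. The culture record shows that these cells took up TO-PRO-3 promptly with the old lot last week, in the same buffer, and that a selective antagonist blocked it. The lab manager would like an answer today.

Can I rely on ethidium here? In uncharacterized cells I could not, because they may admit this small dye while excluding larger ones. I would then need both dyes and their onset times. But these macrophages have already shown antagonist-sensitive TO-PRO-3 entry under the same conditions. Their large pore is validated, so ethidium alone is a reasonable readout.

I will set the threshold at the vehicle mean plus three standard deviations, count positive attached cells, confirm that the antagonist suppresses uptake, and compare the lots at each dilution.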